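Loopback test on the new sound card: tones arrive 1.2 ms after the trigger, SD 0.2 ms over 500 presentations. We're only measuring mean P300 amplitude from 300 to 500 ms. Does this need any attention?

No, that is excellent timing. A 1.2 ms delay with 0.2 ms of jitter will have no meaningful effect on mean amplitude over a 200 ms window, so there is no need to shift your event markers. Note both figures for your methods, along with the driver, sample rate and buffer size, and repeat the loopback if those settings or the presentation software change. You can go ahead and record.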